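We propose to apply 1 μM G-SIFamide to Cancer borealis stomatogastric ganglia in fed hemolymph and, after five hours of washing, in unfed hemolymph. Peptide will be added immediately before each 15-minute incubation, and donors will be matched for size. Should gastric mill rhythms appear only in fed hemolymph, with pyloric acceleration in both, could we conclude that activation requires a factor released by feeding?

Reviewer's comment. Peptide breakdown while solutions stand is little concern, given the last-minute mixing. My difficulty is that one condition always reaches tissue that has already been treated. Effects often wane as exposure accumulates, much as fruit flies held in cold, short days eventually escape ovarian arrest with no rewarming.

Here the unfed condition bears all of that loss. Fresh ganglia given peptide in unfed hemolymph are rhythmic roughly half the time, but previously exposed ones hardly ever are. The proposed result could therefore arise with no feeding effect at all.

A single application in hemolymph suppresses gastric mill activation for hours, by an unknown route, and leaves pyloric acceleration in place, so neither the wash nor that check protects you. Please randomize each ganglion to one hemolymph type and one exposure. Define the rhythm by inferior cardiac neuron bursts of a second or longer, and compare the fraction of rhythmic segments between groups.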